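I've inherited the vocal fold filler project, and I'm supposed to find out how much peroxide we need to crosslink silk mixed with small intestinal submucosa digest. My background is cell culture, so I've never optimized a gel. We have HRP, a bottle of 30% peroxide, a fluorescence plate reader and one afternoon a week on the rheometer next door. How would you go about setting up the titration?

I'd screen 0, 0.25, 0.5, 1, 2, 4 and 8 mM final peroxide by fluorescence, then take the best three to the rheometer. Expect an optimum in the low millimolar range, since excess peroxide inactivates HRP.

1. Fix everything else. Without an inherited recipe, try 3% silk, 2 mg/mL digest and 10 U/mL HRP. Neutralize the digest and keep it on ice.
2. Your bottle is about 9.8 M. Wearing gloves and goggles, add 10 µL to 970 µL water for 100 mM, then make tenfold working stocks fresh each day.
3. Put 90 µL of mix into black wells in triplicate, including silk-only and digest-only series, both with HRP. Read a baseline, add 10 µL of stock by multichannel and mix promptly.
4. Follow dityrosine crosslinks for an hour or until the plateau, at 37 °C and fixed gain, with 315 nm excitation and 415 nm emission. The digest's own fluorescence may dip early, more so with more peroxide, making higher doses read low. If adding each digest-only drop to the matching blend's plateau changes the ranking, let the rheometer decide. Invert matching tubes to confirm gelation.
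5. Run rheometer time sweeps at 37 °C, 1 Hz and 1% strain, protecting the edge from drying.

Choose the lowest dose giving enough injection time and your target stiffness, typically a storage modulus of a few hundred pascals for vocal fold. The brightest gel may be too stiff. Finally, check needle passage and cell viability, and retest stiffness after a few weeks, because silk gels stiffen with age.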